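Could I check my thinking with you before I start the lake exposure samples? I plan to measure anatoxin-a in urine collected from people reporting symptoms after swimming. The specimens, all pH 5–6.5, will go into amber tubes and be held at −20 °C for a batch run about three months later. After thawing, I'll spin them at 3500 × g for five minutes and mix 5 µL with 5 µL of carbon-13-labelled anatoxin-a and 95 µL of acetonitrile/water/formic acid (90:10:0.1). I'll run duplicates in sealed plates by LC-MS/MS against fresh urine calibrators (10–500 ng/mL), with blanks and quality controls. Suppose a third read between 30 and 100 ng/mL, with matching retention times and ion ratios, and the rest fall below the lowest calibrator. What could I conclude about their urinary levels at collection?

My first reading is that about a third had roughly 30–100 ng/mL at collection. Those values sit comfortably within your calibration, the retention times and ion ratios support the identity, and the labelled standard corrects for differences between urines.

What gives me pause is the three-month wait, because a standard added after thawing cannot correct for earlier loss, and anatoxin-a does have a reputation for instability. But its breakdown is driven mainly by light and alkaline conditions, and goes faster in the warm. Your specimens are mildly acidic, in amber tubes and frozen, which protects against all three. You plan a single thaw, and the diluted samples are acidified and sealed, so even a night awaiting injection should make little difference. I can't see a likely route to enough loss to change the interpretation.

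So I'd take the positives as good estimates of the levels at collection, within normal assay error. Report the rest as below 10 ng/mL, which describes their urine at that moment without ruling out exposure.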